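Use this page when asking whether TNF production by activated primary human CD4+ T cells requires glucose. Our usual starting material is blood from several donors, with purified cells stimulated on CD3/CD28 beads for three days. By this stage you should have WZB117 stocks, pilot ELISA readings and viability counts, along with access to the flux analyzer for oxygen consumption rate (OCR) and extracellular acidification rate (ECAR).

A quick experiment at a low, tolerated dose could blame glucose for a TNF loss caused by reduced respiration. WZB117 lowers OCR in these cells from 1 µM, but shuts glycolysis down only near 100 µM. The evidence is limited, labs disagree, and the consequence for cytokines is unestablished, so check as follows.

1. Measure both baseline rates in glucose-free flux medium with glutamine, which keeps respiration fueled.
2. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM inhibitor, and record for about 25 minutes. This is the decisive step, because an OCR decline now cannot come from blocking glucose entry.
3. Bring glucose to 1 g/L to start glycolysis, then 2-deoxyglucose to 4.5 g/L to verify the source of the acid. Compare wells at matching times, as glucose alone lowers OCR.
4. Compute glycolytic inhibition as 1 − ΔECAR(drug)/ΔECAR(vehicle), where ΔECAR is the increase after glucose. Using the increase removes background acidification.
5. Compute retained respiration by dividing the last OCR before glucose by baseline, then dividing by the equivalent vehicle ratio. This corrects for seeding and drift.
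6. Approve a dose only when glycolysis is strongly inhibited and both respiration and viability lie within vehicle variation across donors. Repeat with the TNF assay's medium and timing, since serum and glucose may alter potency and long exposure can be toxic.
7. If every dose fails, as is likely, record WZB117 as an inhibitor of both pathways. Use glucose withdrawal and add-back or galactose substitution, which avoid the drug. Put any replacement compound through this screen, because it may share the problem.
8. Measure TNF with a respiratory inhibitor adjusted to give the same OCR decline. A similar loss would mean that respiration alone could explain your pilot result.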